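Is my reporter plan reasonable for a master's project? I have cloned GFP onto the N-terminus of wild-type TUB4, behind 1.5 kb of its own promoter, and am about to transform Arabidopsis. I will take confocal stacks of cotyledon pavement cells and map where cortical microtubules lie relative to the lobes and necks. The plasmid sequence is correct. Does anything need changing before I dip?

You can use it as it is. This fusion causes trouble in roots, where it stays cytosolic and a Thr166-to-alanine substitution is used to get it into microtubules. Your pavement cells are aerial tissue, where the wild-type version labels microtubules well, so you do not need that change. Go ahead and dip, examine cotyledons from about ten independent lines, and keep those with crisp filaments and little background. As with any marker, check that growth and cell shape resemble those of untransformed seedlings before you start mapping.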